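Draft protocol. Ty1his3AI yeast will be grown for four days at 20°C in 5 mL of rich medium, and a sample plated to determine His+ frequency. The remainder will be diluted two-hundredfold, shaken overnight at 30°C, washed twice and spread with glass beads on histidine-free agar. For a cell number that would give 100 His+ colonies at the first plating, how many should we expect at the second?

Comments. The draft carries a frequency across a period of unselected growth. That works only if marked and unmarked cells keep pace, since a lagging group is diluted even when its mark is permanent. Mammalian cells edited using the delivery reagent polyethylenimine can lose ground in this way, probably because they absorbed the most toxic reagent.

Here the group that loses ground is the His+ yeast, probably owing to a cost of Ty1 activity. The warm night suppresses new events without preserving the old frequency, so expect substantially fewer than 100 colonies, by a margin that depends on strain and doublings. Even the first plating may understate mobility, as early stationary cultures can yield apparent rates about sixfold below mid-exponential ones. Please revise as follows.

1. Inoculate at 5,000 cells/mL from a 30°C starter, and grow at 20°C.
2. Stop every culture in mid-exponential phase after about eleven doublings, near 10⁷ cells/mL.
3. Plate immediately on selective and rich media, omitting the overnight step.
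4. If regrowth is unavoidable, plate one, three and ten times the planned cell number, and calibrate the loss from frequencies and viable counts taken before and after.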